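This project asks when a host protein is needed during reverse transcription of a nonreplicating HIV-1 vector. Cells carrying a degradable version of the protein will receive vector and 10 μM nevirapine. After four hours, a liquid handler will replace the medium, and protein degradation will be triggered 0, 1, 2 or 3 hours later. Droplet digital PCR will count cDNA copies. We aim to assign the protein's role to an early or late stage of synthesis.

Stage assignments will depend on first demonstrating a prompt restart. Synthesis may remain suppressed for hours after medium replacement, in which case all four triggers could hit essentially the same stage. Our working prediction is a flat or shallow curve, although support for it comes from a narrow range of conditions.

With the protein left intact, we will compare untreated, pulsed and continuously inhibited wells under identical robotic exchanges. Early and late cDNA will be counted at replacement, hourly for six hours and at 24 hours. Counts will share one untreated denominator so that incomplete recovery stays visible.

The deciding quantity is the pulsed slope after replacement divided by the initial untreated slope. We will proceed if this ratio is near one from the outset and pulsed wells clearly exceed continuously inhibited wells. The 24-hour sample will distinguish slow recovery from lasting loss.

Otherwise, we will vary wash cycles, dose and exposure time and repeat the check. If no schedule passes, trigger times will not be interpreted as stages of synthesis.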